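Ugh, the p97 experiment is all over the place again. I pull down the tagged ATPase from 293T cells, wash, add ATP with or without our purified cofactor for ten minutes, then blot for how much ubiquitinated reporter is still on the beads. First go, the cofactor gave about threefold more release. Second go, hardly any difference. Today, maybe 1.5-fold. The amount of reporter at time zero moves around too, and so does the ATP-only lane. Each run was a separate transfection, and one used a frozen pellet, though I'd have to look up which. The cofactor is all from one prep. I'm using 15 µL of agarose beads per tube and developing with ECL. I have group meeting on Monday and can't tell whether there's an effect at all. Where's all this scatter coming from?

My best bet is the starting material. Each transfection gives different reporter loading and different amounts of endogenous cofactors on p97, which would move both time zero and ATP-only release. Freezing could add to that. Pool fresh cells, do one pulldown with fixed wash times, and split it just before the reaction.

Next comes bead handling, since 15 µL of agarose is easy to dispense unevenly or aspirate. Use dilute slurry and wide-bore tips, and normalize reporter to p97 in each lane. ECL adds more error because you're subtracting two strong, possibly saturated bands. Blot the supernatant too and calculate the fraction released, using fluorescence if available.

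Before Monday, run one pooled pulldown in triplicate with no ATP, ATP alone and ATP plus a fresh cofactor aliquot. Sample at two and ten minutes, since ATP alone may catch up by ten, and load one sample three times. If those repeat lanes disagree, it's the blot. If only the reaction triplicates disagree, it's handling. If both are tight, differences between preparations are the likely source. If the effect is consistently gone, try fresh cofactor, especially if yours has been repeatedly thawed.

At group meeting, show all three runs separately, mark the frozen one, and call the effect suggestive but not established.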